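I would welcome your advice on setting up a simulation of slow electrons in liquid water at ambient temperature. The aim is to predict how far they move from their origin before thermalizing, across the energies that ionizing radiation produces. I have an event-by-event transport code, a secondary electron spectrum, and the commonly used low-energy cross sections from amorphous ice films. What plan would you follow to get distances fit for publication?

Spend most of your effort on rebuilding elastic scattering under 100 eV from liquid data. With ice values and isotropic deflection, direction is lost too gradually, and distances may be inflated as much as about fourfold. The trouble is greatest under 20 eV, and uniform rescaling cannot cure it at all energies together. The ice data can still supply vibrational losses.

Begin with mean free paths obtained from liquid-microjet photoelectron work and ab initio theory. Turn them into cross sections through σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. Always pair them with their own angular distributions. Integrate (dσ/dΩ)sin θ cumulatively at every energy, normalize, and invert to choose the polar angle, leaving the azimuth uniform.

Next, make sure σ_el(1 − ⟨cos θ⟩) equals the liquid momentum-transfer cross section, about a tenth to a third of σ_el between 1 and 100 eV. If angular tables are unavailable, scatter isotropically with that momentum-transfer cross section and accept some loss of accuracy.

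Where the tables run out, extend the elastic curve upward as energy approaches zero, and have the vibrational curves fall away below a peak near 1 eV. See how much alternative extensions move your answer.

Then validate in three regimes, since a faulty model can pass in one. Use photoinjection distances under 2.5 eV. Use the radiolysis root-mean-square separation of around 7–8 nm for 8–14 eV, and repeat with your whole spectrum. Gaussian spur widths need multiplying by √3 first. Beyond a few hundred eV, continuous-slowing-down ranges give an approximate test.

Should an excess persist at 5–15 eV, leave the elastic data alone and explore ending tracks locally through dissociative attachment and short-range autodetachment. About one seventh of gas-phase attachment, plus an autodetachment channel, is a fitted first guess. Publish both versions, since agreement does not prove capture.

Outcomes have varied among groups, so rely on your own validation. Do not assume this carries over to hot water, vapor or ice, and distrust classical paths under 0.1–0.2 eV.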